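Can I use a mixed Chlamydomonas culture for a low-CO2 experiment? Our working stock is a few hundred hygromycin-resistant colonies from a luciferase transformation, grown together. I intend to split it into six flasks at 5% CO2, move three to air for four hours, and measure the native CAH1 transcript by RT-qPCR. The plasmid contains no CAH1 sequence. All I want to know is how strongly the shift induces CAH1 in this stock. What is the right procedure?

Yes, you can use the stock as it is, with ordinary relative quantification.

Mixed transformants call for care when you are comparing transgene mRNA between constructs. Often most resistant colonies do not express the transgene, and RT-qPCR on such mixtures can overlook differences that a luciferase assay picks up. How many express is not consistent from lab to lab, so people making that comparison should test individual clones first.

Your target, however, is a native gene, and the treatment reaches the whole flask. Cells carry CAH1 whether or not they make luciferase, and all six flasks start from the same mixture. Choosing bright clones would add work and replace the very stock you want to describe.

1. Start the six flasks at equal density and grow them to mid-log phase with matched light, temperature and mixing.
2. Switch three randomly chosen flasks to air, keeping the gas flow rate the same as in the three that stay at 5% CO2.
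3. After four hours, harvest equal cell numbers from all six. Work quickly and freeze the pellets at once.
4. Extract RNA, treat it with DNase and reverse-transcribe the same amount from each sample.
5. Amplify CAH1 and a stable reference, such as GBLP, using primers with efficiencies near 100%. Include your normal no-template and no-reverse-transcriptase wells.
6. Average the technical replicates, then work out ΔCq = Cq(CAH1) − Cq(reference) for each flask.
7. Calculate ΔΔCq as the mean ΔCq in air minus the mean ΔCq at high CO2. Induction equals 2^(−ΔΔCq).

Do the statistics on the ΔCq values, counting each flask as one replicate, and convert the confidence limits to fold changes in the same way. Report the answer as the induction of CAH1 in your stock after four hours in air.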